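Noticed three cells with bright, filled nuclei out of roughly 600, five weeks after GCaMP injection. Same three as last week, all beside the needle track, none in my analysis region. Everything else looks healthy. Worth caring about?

No, three filled cells out of 600, unchanged since last week and outside your analysis region, are not a concern. Expression is usually highest beside the needle track, so a few overexpressing cells there are common at five weeks.

Carry on imaging, and glance at the mean image each week as you have been. I'd only reconsider if filled nuclei start appearing in your analysis region, in which case exclude those cells and check their neighbours for unusually slow transients.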